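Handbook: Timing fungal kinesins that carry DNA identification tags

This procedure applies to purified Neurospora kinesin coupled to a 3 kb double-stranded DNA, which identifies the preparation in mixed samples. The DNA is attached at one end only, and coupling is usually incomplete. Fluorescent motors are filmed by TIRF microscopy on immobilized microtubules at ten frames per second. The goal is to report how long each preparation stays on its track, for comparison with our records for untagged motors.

Expect the tag to lengthen measured runs, although its drag is far below a piconewton. This DNA diffuses roughly ten times more slowly than a motor, so a detached motor lingers and has more opportunity to rebind. Such gaps can last under a millisecond, and the camera records consecutive runs as one.

1. Plan for about 1.5 times the untagged duration. This figure rests on limited kinesin-1 evidence, with rebinding inferred, and may differ for a fungal motor or another buffer. Choose movie lengths, illumination, and microtubule lengths that would capture the tail even if the mean doubled, because truncation conceals the increase.

2. Label the DNA in a second color and score colocalized runs separately. This step matters most, because many motors may lack DNA and pooling dilutes the effect. Those motors also provide a control in the same chamber.

3. Fit both groups with the same minimum duration, so that selection does not create a difference. Resample runs within each group and refit to bootstrap a confidence interval for R = τ_cargo/τ_bare.

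4. Calculate p = 1 − 1/R, the probability that the tag converts an escape into an unseen rebinding. A ratio of 1.5 needs a p of only one third. This assumes brief gaps and an unchanged intrinsic detachment rate. Merged runs remain exponential, so a good fit does not exclude rebinding.

5. Confirm that velocity is unchanged and that DNA alone does not stick to microtubules, since altered stepping or adhesion would offer other explanations.

6. Repeat with shorter DNA or higher salt. Either should shrink the ratio if rebinding is responsible.

7. Report both durations, since the tagged value may be inflated as a zero-load reference. Do not apply the factor to anchored DNA under tension, where recoil exposes detachments as backward slips unless they are too small to resolve.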